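A hurried analyst might decide that plasma contains no HPPTCA, an adduct of cysteine and vitamin B6, because a freshly labelled, acidified sample shows hardly any peak. Yet the peak grows for hours, probably as acid opens the molecule to leftover labelling reagent.

An enzymologist might likewise declare a carboxylase inactive in hot extract, when its product is simply breaking down into an undetected acid during the assay. One signal rises and the other falls, but both samples go on reacting while the experimenter waits.

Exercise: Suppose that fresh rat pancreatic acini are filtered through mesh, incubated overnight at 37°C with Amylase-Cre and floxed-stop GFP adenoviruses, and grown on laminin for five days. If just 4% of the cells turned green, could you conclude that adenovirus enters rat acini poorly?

Solution: The readout depends on a state surviving a lengthy incubation, during which it may be replaced. Like the carboxylase product, amylase expression could disappear before it registers. Infected cells would then make too little Cre, and be mistaken for uninfected ones.

This happens in human acinar cells, where the remedy is known. Holding them at 4°C preserves differentiation but permits adenoviral transduction, and an overnight exposure there labels nearly 30%, more than at 37°C. Test this in the rat by comparing both temperatures overnight, with each virus at a multiplicity of 100. Wash, then allow five days at 37°C. Give parallel wells constitutive GFP adenovirus. If promoter shutdown is responsible, these should glow widely even where warm Cre labelling is sparse.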